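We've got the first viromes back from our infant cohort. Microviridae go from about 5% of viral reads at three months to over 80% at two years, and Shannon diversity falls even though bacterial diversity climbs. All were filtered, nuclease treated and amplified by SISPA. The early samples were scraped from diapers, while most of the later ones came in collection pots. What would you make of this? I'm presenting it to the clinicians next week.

The direction is probably real, but I wouldn't trust the 80% as a measure of abundance. A shift toward Microviridae, with phage diversity falling as bacterial diversity rises, is plausible over the first two years. I see three contributors, likeliest first.

1. The gut is maturing. Weaning favors Bacteroidales and other anaerobes that host Microviridae, while early viromes are rich in induced prophages. Check whether likely hosts rise in the same children.

2. SISPA is magnifying the shift. If yours goes straight from tagged reverse transcription into PCR, Microviridae can dominate as much as after phi29 amplification, probably because ssDNA is easier to prime. This varies between labs, so check it as described below. Shannon diversity drops when a few genomes take most reads, even if nothing else disappears. Recalculate Shannon and richness without Microviridae, subsampling the remaining reads to equal depth. If the decline vanishes, you have no evidence that the other phages become less diverse.

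3. Collection method is confounded with age. Diapers absorb liquid, may retain virions and yield less material, making background more prominent. Compare diaper and pot samples at overlapping ages, or plot diapers alone. A rise within diapers argues strongly against collection as the explanation.

Before presenting, run those analyses, inspect any blanks, and confirm that PhiX reads were removed, since that sequencing control belongs to Microviridae. Dominant strains that differ between children would be reassuring.

For the clinicians, show one line per child, with points colored by collection method, beside the bacterial diversity plot. Explain that these viruses infect bacteria and that lower diversity here doesn't imply poor health. You could say, "The phage community changes markedly as gut bacteria mature. One group of small phages becomes more prominent, although our methods may overstate how much."

Afterward, split a few fresh stools between diaper and pot, and process them alongside a clean diaper blank. Run qPCR for the dominant Microviridae on unamplified extracts to see whether copies per gram rise, or resequence a subset with an ssDNA-compatible kit without SISPA. Repeating with phi29 wouldn't settle it, since the two may share a bias.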